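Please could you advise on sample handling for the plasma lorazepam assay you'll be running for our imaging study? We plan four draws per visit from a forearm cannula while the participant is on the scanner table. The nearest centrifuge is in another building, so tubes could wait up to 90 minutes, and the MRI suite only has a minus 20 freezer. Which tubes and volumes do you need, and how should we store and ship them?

Please collect 4 mL of blood per draw into K2 EDTA tubes without separator gel, which can absorb drug. Lorazepam is stable enough that a 90-minute chilled wait and short-term storage at minus 20 should both be fine.

1. Before each sample, discard 2 to 3 mL, or at least twice the dead space if you use an extension line. Flush with saline afterwards. If dosing is intravenous, sample from the opposite arm to avoid contamination.
2. Invert the tube gently eight to ten times, and record the actual dosing and draw times. Ideally, make the first sample a predose blank.
3. Keep tubes in a closed cool box at 2 to 8 °C outside the magnet room. Don't put whole blood in the freezer or directly against frozen packs, as it will haemolyse.
4. Spin within two hours of collection at 1,500 to 2,000 g for 10 minutes, preferably at 4 °C. If your draws span longer than 90 minutes, plan two trips.
5. Split the plasma between two polypropylene cryovials, with at least 0.5 mL in each. Use freezer-safe labels showing participant code, visit and time point, and note any haemolysis.
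6. Freeze upright straight away, in a freezer with a temperature log and no automatic defrost. Ship within about a month, or move samples to minus 80 for longer storage.
7. Send one set overnight, early in the week, with enough dry ice for 72 hours. Use leakproof triple packaging with absorbent material and a vented outer box marked UN1845. Your shipping office can confirm whether exempt human specimen or UN3373 labelling applies. Include a manifest, and hold the second set until we confirm receipt.

Before the first participant, send us the dose, route, sampling times and other medications, so we can confirm that the assay range and stability validation cover your conditions. Rehearse one draw on the table too, since an extension line often lets you sample without disturbing head position.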